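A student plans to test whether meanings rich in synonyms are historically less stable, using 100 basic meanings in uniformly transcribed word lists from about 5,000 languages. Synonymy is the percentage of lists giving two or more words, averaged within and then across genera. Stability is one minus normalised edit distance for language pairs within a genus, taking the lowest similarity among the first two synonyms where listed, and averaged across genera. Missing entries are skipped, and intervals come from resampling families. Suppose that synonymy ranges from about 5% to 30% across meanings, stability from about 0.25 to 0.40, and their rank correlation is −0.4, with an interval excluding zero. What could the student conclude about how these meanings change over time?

The stability score responds to two things: how much words have diverged, and how many candidates are available when the worst match is chosen. A pair of languages with one word each offers one comparison, whereas synonyms offer two or four. If both retain the same ancestral word but one also lists an unrelated alternative, the alternative sets the score, and perfect retention looks like replacement.

Suppose that every meaning lost its inherited words at exactly the same rate. If synonyms were scattered independently across lists, about 10% of pairs would involve one at 5% synonymy, and about 51% at 30%. If taking the minimum lowered an affected pair from roughly 0.35 to 0.15, the most synonym-rich meanings would score about 0.08 below the least. That rough estimate is half the entire observed range, and could readily produce a rank correlation of −0.4. Clustering of synonyms in particular sources would reduce it somewhat, but resampling families would simply reproduce the bias with a tidy interval.

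The student therefore could not conclude that synonym-rich meanings change faster, because a negative correlation is expected from the scoring alone. Averaging over synonyms can still dilute a retained match, while taking the best match biases the score upwards. A better test would estimate stability only from pairs with single entries, ideally measuring synonymy in separate families, and compare the result with simulations that add synonyms under equal replacement rates. A correlation surviving those checks would support a real association, though not its causal direction.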